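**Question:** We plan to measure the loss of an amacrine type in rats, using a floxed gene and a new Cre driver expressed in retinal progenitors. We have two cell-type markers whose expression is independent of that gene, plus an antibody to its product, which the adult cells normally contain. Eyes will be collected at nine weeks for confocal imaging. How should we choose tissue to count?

**Best answer:** Most people would worry about losing a marker rather than the cells, but your two gene-independent markers cover that.

I'd look at your reliance on one tool to alter an entire population. Coverage often varies, and whatever is passed over functions normally and hides part of the effect. Even an inherited fluorescent tag can go dark in some human neurons grafted into mice, possibly making the graft seem less mature. In your rats, unrecombined progenitors could supply enough amacrine cells to make a necessary gene seem partly dispensable.

The mouse precedent is Rx-cre, whose deletion can be complete nasally and patchy elsewhere, so routine dorsoventral sections understate cell loss. For your driver that is only a suspicion. Settle it by marking eyes before removal, noting the side, and staining oriented wholemounts for the gene's product. Uniform deletion permits any matched plane. Otherwise, cut through the fully deleted region, nasotemporally if it is nasal, and report it separately against the same location in controls. Co-stain the remaining cells of your type to learn whether they kept the protein or persist without it.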